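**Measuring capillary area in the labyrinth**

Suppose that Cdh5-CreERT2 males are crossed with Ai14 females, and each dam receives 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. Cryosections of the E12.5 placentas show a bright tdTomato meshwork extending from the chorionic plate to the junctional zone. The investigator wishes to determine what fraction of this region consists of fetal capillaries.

Thresholding tdTomato overestimates this fraction because labeled trophoblast borders maternal blood, even with paternally inherited Cre. Expect signal in sinusoidal giant cells, MCT1-positive syncytiotrophoblast I, most fetal endothelium and about 70% of hematopoietic progenitors. MCT4-positive syncytiotrophoblast II is spared.

Instead, outline capillaries using Endomucin or CD34, and divide their area by labyrinth area. Because supporting evidence is limited, verify the pattern on adjacent sections by confocal imaging of tdTomato with both MCT1 and MCT4. Staining only MCT4 would miss the labeled trophoblast.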